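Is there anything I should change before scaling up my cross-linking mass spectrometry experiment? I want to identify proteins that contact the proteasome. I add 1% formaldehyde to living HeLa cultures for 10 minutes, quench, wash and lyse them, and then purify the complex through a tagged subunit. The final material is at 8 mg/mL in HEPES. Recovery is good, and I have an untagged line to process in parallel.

You can keep your protocol. The time to worry about 1% formaldehyde is when it is added to proteins that have already been purified and are free in solution. Under those conditions it can produce aggregates and damage ordered assemblies within 10 minutes, so one would choose BS³ or drop to a brief treatment at 0.1%.

Your formaldehyde goes onto living cells, and you quench and wash it away before lysis. The reaction therefore happens inside the cell, where crowding probably restrains the proteins. The purified complex never meets the fixative, and its final concentration has no bearing on the dose. Ten minutes at 1% is an ordinary treatment for cultures, and cutting it tenfold could cost you the weak contacts you hope to capture.

Scale up with the same ratio of fixative volume to cells, and keep the timing consistent between dishes. Process the untagged line identically, include biological replicates, and rank candidate partners by their enrichment over that control.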